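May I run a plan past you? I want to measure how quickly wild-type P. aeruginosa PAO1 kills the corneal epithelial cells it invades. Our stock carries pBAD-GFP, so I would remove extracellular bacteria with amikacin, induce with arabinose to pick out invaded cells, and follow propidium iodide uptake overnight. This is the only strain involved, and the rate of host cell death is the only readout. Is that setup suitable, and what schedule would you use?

Go ahead with your pBAD-GFP stock and induce it as planned. Wild-type PAO1 kills corneal epithelial cells at a similar rate whether it carries this label or the main alternative, GFP driven by a type III secretion promoter.

The choice matters when the question is where the bacteria are. Arabinose combined with pBAD-GFP decreases effector secretion in broth, and fewer bacteria show cytoplasmic spread than with the promoter reporter. A location comparison against a vacuole-bound ExsA-null mutant would therefore be apt to come out too small. You are measuring only the death rate, which holds up under either label.

Here is a workable procedure.

1. Seed the cells in an imaging plate. Include uninfected wells that will receive the same additions, so that you can see background death.
2. Infect at a multiplicity of 10 and incubate for 3 hours at 37°C.
3. Replace the medium with medium containing 200 µg/mL amikacin and 0.8 µg/mL propidium iodide.
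4. Between 3.5 and 3.75 hours, add arabinose to a final concentration of 1%.
5. Record transmitted light, GFP and propidium iodide images of the same fields every hour from 4 to 20 hours, keeping the cells under normal culture conditions.
6. Identify cells containing green bacteria, and note the first frame in which each nucleus takes up propidium iodide. Treat cells that are lost from view or still alive at the end as censored at their last frame.
7. Plot survival of invaded cells against time, and repeat on separate days, treating each independent infection as a replicate.

Look over the uninfected wells to make sure that illumination and culture conditions are not killing cells on their own. Then report the survival curves as your measure of killing, using the strain you already have.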